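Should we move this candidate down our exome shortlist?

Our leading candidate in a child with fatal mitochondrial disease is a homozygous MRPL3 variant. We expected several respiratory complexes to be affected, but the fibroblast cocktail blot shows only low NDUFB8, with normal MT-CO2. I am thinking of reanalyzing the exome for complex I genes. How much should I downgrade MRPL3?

Don't downgrade it on that blot. Even in lethal mitoribosomal disease, fibroblasts can retain mtDNA-encoded MT-CO2 while being complex IV deficient, so a combined defect can pass for isolated complex I deficiency. How often this happens is unknown. Before reranking, measure respiratory chain enzyme activities and blot nuclear-encoded COX4, using a separate membrane because it runs near NDUFB8. Complex IV activity below the reference range establishes deficiency whatever MT-CO2 shows. Consider the complex spared in these cells only when activity and several subunits are normal. Until then, its status is undetermined.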